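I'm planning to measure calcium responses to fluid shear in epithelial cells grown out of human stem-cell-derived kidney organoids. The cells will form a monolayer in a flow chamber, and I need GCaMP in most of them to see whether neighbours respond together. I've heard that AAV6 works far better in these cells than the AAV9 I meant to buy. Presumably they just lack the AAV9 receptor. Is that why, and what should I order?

The difference is real, but your explanation goes further than the evidence. Three days after equal doses in the medium, AAV6 labels almost the entire monolayer, AAV2 around a tenth and AAV9 next to nothing. Intact organoids show the same order. Since the gap appears in exposed cells, poor penetration cannot be the whole story. Receptor differences are a reasonable candidate, yet unequal stock quality might also play a part, so I wouldn't write that the cells lack a receptor.

For your experiment, sparse expression would leave few adjacent cells carrying the sensor, and you could miss coordinated responses altogether.

Begin with AAV6 at 100,000 vector genomes per cell and examine the cells at 72 hours. If your differentiation protocol differs from the one behind that advice, first compare AAV6 and AAV9 GFP vectors at matched doses against untreated wells, at three days and about a week. Resting GCaMP is dim, so assess sensor coverage by adding ionomycin to a spare chamber and counting responding cells. Order a pilot lot of AAV6-GCaMP, and start the shear recordings once most cells respond.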